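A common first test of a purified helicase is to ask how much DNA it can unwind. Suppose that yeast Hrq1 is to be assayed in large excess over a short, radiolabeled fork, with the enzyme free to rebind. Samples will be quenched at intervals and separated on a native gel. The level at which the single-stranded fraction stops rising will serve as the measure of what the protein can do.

Such a time course begins when one withheld component is added to the rest. By custom, the enzyme waits with DNA, and ATP starts the reaction. For Hrq1 on short forks, that choice costs about half the yield. Enzyme that waits with ATP and receives DNA last reaches roughly twice the plateau, even as purified monomer. The customary assay alone can therefore make a capable protein look weak, or suggest that the strands are reannealing.

Run both orders side by side from one enzyme batch. In one tube, hold Hrq1 with ATP and MgCl2 for 5 min at 37 °C, then add the fork. In the other, hold it with the fork and MgCl2 for the same time at the same temperature, then add ATP. Both should finish at 100 nM enzyme, 2 mM ATP, 10 mM MgCl2 and 2 nM fork. Expect some duplex to remain in each.

If ATP first gives no gain, keep the customary order and investigate reannealing, inactive enzyme or ATP depletion. If it gives more product, adopt it for multiple-turnover yields and state the order with every plateau.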